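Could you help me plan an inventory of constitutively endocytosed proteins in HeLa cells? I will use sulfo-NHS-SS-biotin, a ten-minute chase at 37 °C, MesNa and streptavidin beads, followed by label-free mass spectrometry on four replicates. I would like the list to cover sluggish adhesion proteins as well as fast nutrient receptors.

Give every replicate a twin that is labeled and stripped but never warmed. Your beads also collect surface proteins whose biotin escaped MesNa, so capture alone doesn't demonstrate entry, least of all for adhesion proteins.

Even in HeLa, this carryover differs between labs, from almost nothing to a couple of percent. Measure yours by flow cytometry of fixed, permeabilized cells stained with fluorescent streptavidin. Set unlabeled cells to zero and cold, unstripped cells to one. The twin gives r, and chased cells minus the twin give f. Contamination is r(1 − f) / [f + r(1 − f)]. Repeat the calculation with the uptake you expect for your slowest proteins.

If it is appreciable, incubate stripped, quenched cells on ice for 30 minutes with 25 µg/mL free streptavidin in Mg/Ca-PBS containing 1% BSA. Wash extensively before lysis, or leftover streptavidin will bind internal biotin. Verify that r drops and f holds.

The mask isn't proven to last through capture, so treat both twins alike, subtract the cold twin's peptide areas, and leave proteins near that background off your inventory.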